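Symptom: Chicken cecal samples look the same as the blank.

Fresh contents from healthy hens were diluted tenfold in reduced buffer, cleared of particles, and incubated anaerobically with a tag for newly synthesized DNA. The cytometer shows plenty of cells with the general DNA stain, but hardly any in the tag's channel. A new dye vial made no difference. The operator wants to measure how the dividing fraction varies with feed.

Suspect the incubation liquid first, because diluted gut contents may not support replication. Repeat the three-hour anaerobic incubation with 20 µM EdU, placing washed cells in cecal supernatant containing 0, 25, 50, 75 or 100% reduced brain heart infusion broth. Include clicked no-EdU blanks. If broth restores labeling, the chemistry works. Use the smallest proportion that roughly matches pure broth. Half is a reasonable starting point, although it is established only for mouse feces. Describe any feed effect as a difference in replication potential under these culture conditions.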